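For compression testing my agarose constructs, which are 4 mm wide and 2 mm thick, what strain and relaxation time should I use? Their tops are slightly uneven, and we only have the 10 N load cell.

I'd use unconfined stress relaxation in PBS, with steps to 5, 10, 15 and 20% strain. Each step is 100 µm on a 2 mm construct. Ramp at about 1 to 2 µm/s and hold for 15 minutes, extending towards 30 for mature constructs. Check the hold on a spare sample, accepting equilibrium when force changes by less than about 1% per minute. Take the modulus from the equilibrium stress against strain over 10 to 20%, provided it's linear, since the first step mostly seats the top.

The load cell is your main limitation. With an area of 12.6 mm², a 10 to 20 kPa gel gives only 6 to 13 mN per step. Record 15 minutes of baseline with the platen submerged, and check the response with a 1 g weight, which should read 9.8 mN. You want noise and drift below about 1 mN. Otherwise, borrow a 1 N cell, cast wider discs, or use a faster ramp at 1% per second and report an apparent modulus.

An uneven top makes constructs seem softer. Trim it with a blade and spacer if you can do so without losing much matrix, then remeasure the height. Define contact with a consistent preload of around 5 mN, as a larger one can noticeably compress soft gels. Casting the next batch between glass plates will give flatter faces.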